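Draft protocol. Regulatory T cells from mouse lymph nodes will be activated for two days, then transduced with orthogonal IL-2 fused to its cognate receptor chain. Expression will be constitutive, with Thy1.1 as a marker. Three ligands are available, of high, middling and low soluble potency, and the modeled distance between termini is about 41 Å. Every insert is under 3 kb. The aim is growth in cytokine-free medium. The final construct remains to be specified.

Comments. Packaging capacity is a common concern with fusions, but inserts of this size fit comfortably in a standard retroviral vector.

What complicates the choice is that each receptor will spend its entire life beside its ligand. Such proximity invites the assumption that any ligand will saturate it, or that the strongest is at least safe. Yet occupancy and receptor lifetime are different things, and strong, early engagement may shorten the second through internalization and degradation.

This mechanism remains a hypothesis, but the practical risk is real in these cells. Your high-potency ligand could give almost no support, while the one you would naturally discard sustains growth. Expect the weak fusion to lead, though only provisionally, because few variants have been examined. I would complete the protocol as follows.

1. Build all three ligands with both CD25-derived and glycine-serine linkers of 15–26 residues. A single linker cannot settle their order.

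2. Withdraw cytokine, and include fed and starved controls.

3. Stain for phospho-STAT5 at 15–18 hours after transduction and near day three. Examine Thy1.1-negative cells in the same wells for stimulation of neighbors.

4. Divide the Thy1.1-positive fraction on day five of withdrawal by the fraction on day one.

5. Select the ligand and linker on that ratio, backed by Bcl-2 and dye dilution. Do not pass a construct on soluble potency or on one positive phospho-STAT5 stain.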